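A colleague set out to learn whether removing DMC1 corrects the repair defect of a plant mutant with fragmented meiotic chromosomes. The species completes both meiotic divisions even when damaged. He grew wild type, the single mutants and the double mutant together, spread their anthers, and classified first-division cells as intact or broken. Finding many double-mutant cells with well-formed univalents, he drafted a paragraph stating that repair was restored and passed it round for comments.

Most people would begin as he did, by counting univalents that resemble those of dmc1. That count can greatly overstate rescue. While sisters are joined, a severed chromatid may keep its outline, probably supported by cohesion, and fall apart only in the second division.

The claim should therefore rest on anaphase II through early telophase II. He needs roughly 50 or more such cells for each genotype, drawn from several plants, with metaphase II tallied separately. Each plant supplies one replicate value per stage, namely the number of fragmented cells over the number examined. He should also grade fragments and bridges, since two genotypes can both have damage in every cell yet differ in severity. Uneven sorting of whole chromosomes should not be marked as damage.

Seed set provides a second check. A fully rescued double should approach the dmc1 single, which is itself poorly fertile.

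His paragraph can stand if breaks demonstrably form and late fragmentation is close to that of dmc1. If almost all late cells contain fragments, he should describe a milder first division with repair still defective.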